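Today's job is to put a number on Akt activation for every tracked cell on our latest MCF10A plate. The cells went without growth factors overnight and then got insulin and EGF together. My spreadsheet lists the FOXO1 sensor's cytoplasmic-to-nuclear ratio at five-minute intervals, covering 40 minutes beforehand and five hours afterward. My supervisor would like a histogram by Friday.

I'll score only minutes 90-300, taking each cell's median ratio there and subtracting its prestimulus median. The early peak would overstate Akt's role, because this sensor also responds to something else, probably other kinases, for roughly an hour after these growth factors arrive.

That window remains provisional until I repeat the stimulation with vehicle and, separately, two different Akt inhibitors. A passing rise under inhibition won't alarm me. What I need is for both inhibited responses to be near zero relative to vehicle by minute 90, and to stay there.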